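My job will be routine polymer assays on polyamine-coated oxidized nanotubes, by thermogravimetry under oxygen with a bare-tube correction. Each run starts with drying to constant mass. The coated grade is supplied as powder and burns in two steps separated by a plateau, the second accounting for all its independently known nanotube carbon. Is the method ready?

Moisture is the obvious worry, but the drying stage removes it.

I am assigning a bulk loss to one component, which overstates it if anything else leaves simultaneously. Seaweed chemists likewise overestimate alginate by weighing a precipitate containing other substances.

For that to happen here, tube carbon must burn during the polymer step. Some polyamine-coated tubes apparently do this, inflating loadings two- to threefold despite the blank, and need nitrogen analysis instead. But this grade's steps are separate in the coated material itself, and all the tube carbon turns up in the second. None is left to pad the first.

The method is ready. I'll take the loss from dry mass to plateau, apply the usual bare-tube correction, and report polymer as a percentage of dry mass.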